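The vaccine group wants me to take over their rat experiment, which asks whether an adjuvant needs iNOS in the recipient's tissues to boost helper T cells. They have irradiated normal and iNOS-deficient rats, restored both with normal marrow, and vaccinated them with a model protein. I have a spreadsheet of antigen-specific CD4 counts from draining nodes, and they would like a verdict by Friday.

First I need to know whether these nodes enlarged. In mice, limited evidence suggests that irradiated iNOS-deficient hosts can lose lymphocyte trapping that intact knockouts retain. If rats do too, poor recruitment could disguise enhanced expansion as a weak response.

I will request vaccinated and unvaccinated animals for both chimera types and both unirradiated genotypes. Within each, I will take vaccinated over unvaccinated geometric mean cell counts, both total and bystander. Only comparable swelling lets me read CD4 numbers as expansion. If deficient chimeras alone stay near one, my verdict will be "unresolved."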